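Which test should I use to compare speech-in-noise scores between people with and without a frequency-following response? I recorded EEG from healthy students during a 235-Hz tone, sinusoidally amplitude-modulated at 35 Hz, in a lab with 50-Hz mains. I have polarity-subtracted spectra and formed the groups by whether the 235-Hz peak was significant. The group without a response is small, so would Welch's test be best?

Comparing those groups now could count responders as nonresponders, and even one or two can distort a small group. Some healthy people respond detectably only at a sideband, the carrier plus or minus the modulation rate. Yours are 200 Hz, which mains contaminates, and 270 Hz.

Regroup everyone first. Count a response when power at either 235 or 270 Hz exceeds 4.05 times the mean of 20 clean neighboring bins, which corrects for two tests. Label the remainder "not detected," and choose a comparison only if enough remain.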